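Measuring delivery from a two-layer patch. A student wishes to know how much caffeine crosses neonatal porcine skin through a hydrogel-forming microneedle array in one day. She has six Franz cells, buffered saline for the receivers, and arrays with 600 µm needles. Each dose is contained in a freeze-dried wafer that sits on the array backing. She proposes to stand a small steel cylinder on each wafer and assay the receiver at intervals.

The dose is in a wafer, and a solid reservoir can bear a weight and pass the load directly to the array beneath it. The steel cylinder is therefore appropriate.

Retention becomes troublesome when the donor is filled with a liquid such as PEG 400. The backing must then stay open to the liquid, and a loose permeable weight may let the needles escape before water from the skin has swollen them. That arrangement calls for a rigid grid clamped over a spacer. Here nothing has to flow through the weight, so there is no reason to make extra parts.

The student should support the skin on dental wax, press the array in for 30 seconds, and mount it with the wafer and cylinder centred on top. She can then seal the donor and sample as planned, keeping the receiver under sink conditions and running needle-free controls alongside. At the end, she should make the routine check that the needles are swollen and embedded, and report cumulative caffeine delivery against time.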